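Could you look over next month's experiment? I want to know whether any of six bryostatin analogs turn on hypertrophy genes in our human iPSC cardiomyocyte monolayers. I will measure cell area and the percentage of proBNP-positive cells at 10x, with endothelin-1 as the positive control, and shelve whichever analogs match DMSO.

Run qPCR for both NPPA and NPPB before shelving any. In at least one human line, protein kinase C modulators can raise either transcript about two- to fivefold without changing your readouts, even when endothelin-1 works. Treat for 24 hours alongside DMSO and 100 nM endothelin-1, normalize to ACTB and 18S, and repeat across independent differentiations. You need both genes because only one may respond. The cutoff is not validated, but start by shelving an analog only when both upper confidence limits are under 1.5-fold relative to DMSO.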